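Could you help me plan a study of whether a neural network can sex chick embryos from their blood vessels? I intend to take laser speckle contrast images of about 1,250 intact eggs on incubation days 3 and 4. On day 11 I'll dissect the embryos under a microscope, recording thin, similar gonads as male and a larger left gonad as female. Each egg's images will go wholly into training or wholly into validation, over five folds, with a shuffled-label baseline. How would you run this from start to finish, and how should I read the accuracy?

My first question is whether speckle imaging transfers to an egg. It was developed on exposed or superficial tissue, and relies on moving blood lying near the surface while everything else stays still. Shell scatters strongly, which would defeat me if the vessels lay deep. But at days 3 and 4 the yolk's vascular network floats just beneath the upper shell, so transmitted near-infrared light should show the larger vessels, though not capillaries.

Next I wonder about the labels. Gonadal sexing relies on the female's right gonad regressing, which is established in chickens and clearly visible by day 11. Occasional misreadings would cost only a point or two.

Could the network learn shell or batch differences instead? These would need to track sex, which is unlikely within one flock, and splitting by egg prevents it from recognising individuals.

So I'd proceed. I'd incubate at about 37.5 °C and 55% humidity, image each egg briefly on its side after it settles, and keep temperature, exposure and illumination fixed. I'd record infertile eggs and deaths, dissect the survivors, and PCR-sex ambiguous cases. Then I'd fine-tune a pretrained network on sex-stratified folds, tuning only within the training data, and average predictions to one per egg, also reporting each day separately. Labels should be shuffled by egg. With roughly 1,100 survivors, the 95% interval is about three points either way. I'd read 50–53% as no detected signal, 55–60% as a weak signal needing a fresh batch, and roughly 95% as approaching practical sorting.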